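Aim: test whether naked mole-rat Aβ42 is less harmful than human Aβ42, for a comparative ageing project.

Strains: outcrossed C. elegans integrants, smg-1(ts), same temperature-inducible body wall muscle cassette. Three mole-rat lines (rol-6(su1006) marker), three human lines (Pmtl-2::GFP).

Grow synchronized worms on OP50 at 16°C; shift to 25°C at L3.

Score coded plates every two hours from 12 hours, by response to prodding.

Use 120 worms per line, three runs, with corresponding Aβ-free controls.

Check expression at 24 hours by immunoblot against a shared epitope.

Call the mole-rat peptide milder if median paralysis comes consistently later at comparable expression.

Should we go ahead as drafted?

Prodding registers the time at which a worm stops making a visible movement. The intended meaning is the toxicity of the peptide in its muscle. To get from one to the other, the paralysis must be caused by Aβ, the groups must carry similar amounts of it, and equal muscle damage must produce an equal loss of response in both.

Much of this is covered. The Aβ-free controls would expose paralysis caused by the temperature shift or the background alone. A shared cassette and an immunoblot against a shared epitope address dose without favouring either sequence. Three outcrossed lines per peptide make an insertion effect or stray mutation an unlikely source of a consistent difference.

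The last link, however, is assumed. Every mole-rat line carries rol-6(su1006), and no human line does. This marker alters a cuticle collagen, twisting the body and its attached muscles into a helix, so that the animal rolls instead of crawling sinusoidally. It therefore changes the very movement being scored. A weakening roller may cross the threshold for paralysis earlier or later than an equally damaged non-roller, which could either conceal or create a milder phenotype. Rolling also reveals the group to the scorer, whatever code is on the plate.

Replication cannot separate these effects, because marker and peptide travel together through every line and run. Nor can the corresponding controls supply a correction. Worms without Aβ should scarcely paralyse during the assay, so they can show that rolling alone does not cause paralysis, but not how it shifts the endpoint once muscle begins to fail. The marker effect might be small, yet nothing in this design measures it, and a consistent delay would have two explanations.

The comparison should therefore wait until the markers match. Make three outcrossed mole-rat integrants with Pmtl-2::GFP, then run the drafted protocol against the existing human lines and the GFP-marked Aβ-free control.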